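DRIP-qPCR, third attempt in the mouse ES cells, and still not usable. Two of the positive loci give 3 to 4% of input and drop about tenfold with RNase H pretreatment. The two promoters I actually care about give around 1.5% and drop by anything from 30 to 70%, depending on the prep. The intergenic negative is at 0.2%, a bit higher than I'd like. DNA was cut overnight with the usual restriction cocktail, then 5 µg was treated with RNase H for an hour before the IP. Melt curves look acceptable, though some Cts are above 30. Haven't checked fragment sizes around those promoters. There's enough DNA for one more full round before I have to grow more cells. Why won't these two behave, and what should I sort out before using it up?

My best bet is incomplete RNase H digestion on top of a modest real signal. Your positives show that the IP works, but G-rich promoter hybrids can digest slowly. Try 20 to 40 units of fresh enzyme per 5 µg for four hours to overnight at 37 °C, alongside a mock incubation.

Next comes qPCR noise, since half a cycle can explain much of that spread. Background also limits the drop, although 0.2% would still allow about 85%. Finally, a long restriction fragment could carry extra background or signal from neighbouring sequence.

Before using any DNA, map the cocktail's sites around both promoters. Make sure neither amplicon is cut, and add an enzyme if the fragments exceed about 5 kb. Then run a dilution series of leftover input down to your IP Cts. If replicates scatter by more than half a cycle, use more eluate or redesign the primers.

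Check digestion on a gel, then split one pool into mock, one-hour and extended RNase H treatments, with an extra IP wash for all. A bigger drop with extended treatment identifies digestion as the problem. If the residual persists, try RNase III pretreatment on the next batch, since S9.6 also binds double-stranded RNA.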